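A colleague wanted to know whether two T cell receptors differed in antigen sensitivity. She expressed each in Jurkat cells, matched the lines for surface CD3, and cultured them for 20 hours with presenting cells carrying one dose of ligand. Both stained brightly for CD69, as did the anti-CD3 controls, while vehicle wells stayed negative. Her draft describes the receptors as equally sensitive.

The experiment shows that both receptors respond, but it cannot establish equal sensitivity. During a long incubation, the stronger line's CD69 levels off while the weaker line's keeps accumulating. This can conceal a sensitivity difference of around an order of magnitude.

The essential revision is to harvest at about 4 hours. She should confirm comparable ligand binding relative to CD3, then plate triplicates of 100,000 Jurkat cells and 50,000 presenting cells across a ligand dilution series. Vehicle, receptor-negative and anti-CD3 controls belong on the same schedule. Her existing anti-CD3 result cannot exclude a generally slow line, since that also had time to catch up.

She should report CD69 intensity alongside percentage positive in live Jurkat cells. Provided the early anti-CD3 responses agree, the receptor sensitivity gap is the weaker line's required dose divided by the stronger line's at a matched response.

Four hours is not a proven optimum. Sampling at 2, 4, 6 and 20 hours will locate the rising phase. A persistent tie calls for earlier sampling or CD3ζ phosphorylation.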